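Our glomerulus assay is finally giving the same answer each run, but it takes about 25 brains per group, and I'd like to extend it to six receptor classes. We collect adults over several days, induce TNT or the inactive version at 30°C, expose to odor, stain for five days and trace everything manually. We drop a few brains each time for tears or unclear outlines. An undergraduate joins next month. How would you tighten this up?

Tackle tracing first, since six classes means about 300 brains.

- Test automated segmentation in Fiji or ilastik on stacks you've already traced, and adopt it if it recovers the same effect.
- Pilot milder induction, since TNT can damage axons and distort volumes, especially in young flies at 30°C. Start with adults aged eight days at 17°C, then four days at 27.5°C with odor. Confirm intact axons and blocked transmission in each class.
- Estimate sample size from your existing variance before going below 25, and dissect three or four spares per group. Losing a few is normal.
- Use one sex and 24-hour collections to reduce scatter.
- Run two classes at a time in staggered cohorts, always processing active and inactive TNT together.
- Code filenames and set exclusion rules beforehand. Log exclusions by genotype, because unclear outlines could be toxin damage.

Have the undergraduate trace ten old stacks blind, then reproduce your established result, running the milder schedule alongside, before starting a new class.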